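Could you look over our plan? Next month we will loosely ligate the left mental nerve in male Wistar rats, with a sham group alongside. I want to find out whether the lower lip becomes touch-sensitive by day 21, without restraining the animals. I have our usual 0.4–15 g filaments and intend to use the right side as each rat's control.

Usable lip readings come from rats trained, over about 12 days, to rear and feed continuously from your fingers, leaving the chin accessible. Animals occupied this way withdraw at around 16–32 g, so extend your set with 26, 33 and 40 g filaments.

Don't rely on the right side as your control. Its threshold may rise after surgery, making a stable left side seem sensitive. That evidence comes from one laboratory, so check it yourself: take three baselines per side, and claim hypersensitivity only if the left falls relative to baseline and shams.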